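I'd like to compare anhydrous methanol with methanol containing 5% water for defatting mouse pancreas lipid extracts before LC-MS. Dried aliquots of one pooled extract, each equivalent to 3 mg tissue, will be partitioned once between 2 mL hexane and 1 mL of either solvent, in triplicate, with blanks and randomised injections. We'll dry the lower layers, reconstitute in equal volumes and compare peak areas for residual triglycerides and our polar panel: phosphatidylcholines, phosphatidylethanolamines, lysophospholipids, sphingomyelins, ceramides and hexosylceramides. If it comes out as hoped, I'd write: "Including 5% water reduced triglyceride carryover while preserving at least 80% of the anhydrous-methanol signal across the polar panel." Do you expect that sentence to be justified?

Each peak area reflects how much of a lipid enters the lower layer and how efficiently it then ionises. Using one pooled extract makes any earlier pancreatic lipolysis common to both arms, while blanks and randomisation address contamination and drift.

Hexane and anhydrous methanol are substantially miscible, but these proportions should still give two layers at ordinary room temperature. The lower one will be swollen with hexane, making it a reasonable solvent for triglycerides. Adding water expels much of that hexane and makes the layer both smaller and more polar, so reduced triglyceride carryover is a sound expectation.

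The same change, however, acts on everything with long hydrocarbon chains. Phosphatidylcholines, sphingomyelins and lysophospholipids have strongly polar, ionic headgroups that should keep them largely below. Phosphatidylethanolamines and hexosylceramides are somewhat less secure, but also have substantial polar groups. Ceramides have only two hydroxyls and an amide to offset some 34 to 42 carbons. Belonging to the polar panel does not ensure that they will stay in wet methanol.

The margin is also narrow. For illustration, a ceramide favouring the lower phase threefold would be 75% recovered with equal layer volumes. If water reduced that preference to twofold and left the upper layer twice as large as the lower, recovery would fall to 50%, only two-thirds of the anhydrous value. Those coefficients are invented, so they show only that a modest shift would breach the threshold. How far ceramides really move, and whether some escape, cannot be calculated from the information given. It has been found experimentally that going from dry methanol to 5% water tends to remove half or more of their signal from the lower layer. The evidence is thin, but it shows no consistent relationship with acyl length or saturation, so the whole class should be treated as affected. The phospholipids and hexosylceramides generally change little.

A loss of that size is far outside the 20% allowed. Relief from ion suppression is unlikely to rescue it, since that helps only where the removed lipids would have coeluted. A summed panel signal might pass on the strength of abundant phosphatidylcholines, but that would not support “across the polar panel”.

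I therefore expect the triglyceride claim to hold and the full sentence to fail. Carry out the comparison with the 80% criterion applied class by class, and inject the upper layers too, which will reveal whether the missing ceramide is in the hexane. Word the preservation claim to exclude ceramides, and give their decline as a cost of the cleaner extract.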